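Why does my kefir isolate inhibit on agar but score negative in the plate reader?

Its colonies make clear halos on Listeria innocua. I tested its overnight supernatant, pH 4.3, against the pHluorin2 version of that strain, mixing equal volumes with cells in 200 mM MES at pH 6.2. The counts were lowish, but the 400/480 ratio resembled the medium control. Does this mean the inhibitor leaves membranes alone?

You can't tell yet. Even with 200 mM MES, sour supernatant full of lactate can dim pHluorin2 and flatten its peaks, leaving a ratio that looks healthy or damaged regardless of the membrane's state.

Raise the supernatant to pH 6.2 with NaOH and try again, adding 440 nm excitation with emission still at 520 nm. That reading must sit below the average of the 400 and 480 readings. If it doesn't, reject the well, check its pH and repeat. If it does, compare your ratio with medium and 10 µg/mL nisin controls. A drop toward nisin indicates damage.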